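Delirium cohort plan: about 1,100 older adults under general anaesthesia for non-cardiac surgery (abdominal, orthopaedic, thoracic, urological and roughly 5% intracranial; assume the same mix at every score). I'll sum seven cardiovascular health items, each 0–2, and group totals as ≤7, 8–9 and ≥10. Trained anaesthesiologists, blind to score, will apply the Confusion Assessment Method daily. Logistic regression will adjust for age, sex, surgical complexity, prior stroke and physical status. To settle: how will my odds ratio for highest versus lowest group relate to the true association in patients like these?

Brain surgery can cause delirium directly, so could pooling distort the comparison? To confound it, intracranial cases would have to cluster at particular scores, and here they make up the same share throughout. They also number only about 55 of 1,100, so even a different association among them would shift the pooled estimate only slightly. I can keep them in. Blinded daily assessment should make detection comparable across groups, and the model covers the main clinical differences.

My odds ratio for ≥10 versus ≤7 should therefore approximate the true adjusted association in patients like these, within sampling error. If better cardiovascular health accompanies less delirium, it should fall below 1.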